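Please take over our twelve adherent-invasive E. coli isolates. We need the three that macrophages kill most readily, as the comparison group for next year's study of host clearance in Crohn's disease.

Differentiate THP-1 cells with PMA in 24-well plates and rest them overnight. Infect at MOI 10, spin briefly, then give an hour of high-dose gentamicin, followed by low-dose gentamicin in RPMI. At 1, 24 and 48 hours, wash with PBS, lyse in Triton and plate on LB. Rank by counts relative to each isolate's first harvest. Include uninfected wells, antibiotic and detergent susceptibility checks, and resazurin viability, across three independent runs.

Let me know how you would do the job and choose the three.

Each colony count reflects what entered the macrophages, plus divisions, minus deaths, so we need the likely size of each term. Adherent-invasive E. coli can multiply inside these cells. Counts therefore give net survival, a reasonable guide to clearance provided macrophages cause the deaths. Do they? Any bacterium that leaves its cell alive meets gentamicin and vanishes just as if it had been digested. Suppose one isolate loses 5% this way every hour. After a day, that alone leaves it with under a third of the count of an otherwise identical isolate that stays inside. Resazurin could look normal, because a few heavily infected cells can release many bacteria. We risk choosing the three best escapers.

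We should therefore measure release. Two hours before each later harvest, we wash twice and add antibiotic-free medium, then plate both supernatant and lysate from each well. Since outside growth would inflate release, we also take timed colony counts of each isolate in macrophage-free supernatant, shortening the window if it multiplies. We choose the three with the lowest retention among those showing little release. Isolates with high release cannot be called readily killed from this assay.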